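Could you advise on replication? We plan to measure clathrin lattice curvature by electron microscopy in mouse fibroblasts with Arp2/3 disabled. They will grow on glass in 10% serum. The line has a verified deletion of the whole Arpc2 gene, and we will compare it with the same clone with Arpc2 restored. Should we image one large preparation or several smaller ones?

Clonal variation would be most people's concern, but your rescued line addresses it. Replication does depend on your disabled condition being a real zero, because lingering activity shrinks a difference in every repeat alike. That happens with the inhibitor CK-666: in 2–10% serum, much branched actin survives, and Arp2/3 looks less important than it is. Drug experiments therefore need 0.1% serum, equally starved vehicle controls and a count of remaining branches.

However, that problem requires functional complex to be present. Your cells cannot make an essential subunit, so nothing is there to escape inhibition.

Keep your 10% serum and use several smaller preparations. Run at least three on separate days, processing both lines together. Sample several cells from each, score them blind, and treat the preparation as your replicate.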